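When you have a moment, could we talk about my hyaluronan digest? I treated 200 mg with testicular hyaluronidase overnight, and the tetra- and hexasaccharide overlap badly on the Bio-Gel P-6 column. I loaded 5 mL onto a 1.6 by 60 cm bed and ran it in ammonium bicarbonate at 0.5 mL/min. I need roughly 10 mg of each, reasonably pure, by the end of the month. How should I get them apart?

I'd switch to anion exchange, since the two differ by one carboxylate. Freeze-dry the pooled fractions, load onto about 20 mL of Q Sepharose in 20 mM ammonium bicarbonate, and try a gradient to 0.5 M over 15 to 20 column volumes. The tetrasaccharide elutes first. Test a small portion, then run the rest in batches.

Your P-6 bed is short, and the load, at 4% of its volume, is large. If you prefer gel filtration, use fine P-4 in a 100 to 150 cm bed, load 1 mL, run at 0.1 to 0.15 mL/min, and rerun the overlap.

Either way, locate peaks by carbazole assay, since bicarbonate interferes at low UV wavelengths, and check fractions by TLC or mass spectrometry before pooling. Repeated freeze-drying removes the buffer.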